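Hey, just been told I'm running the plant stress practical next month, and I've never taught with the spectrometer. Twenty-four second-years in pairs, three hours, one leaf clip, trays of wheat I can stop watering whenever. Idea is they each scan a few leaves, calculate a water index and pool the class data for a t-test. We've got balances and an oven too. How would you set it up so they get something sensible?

I'd have each pair scan one watered and one droughted plant, then weigh and dry those leaves to check the index. Your main risk is too little stress, since water indices barely move until wheat visibly wilts.

- Use three- to four-week-old plants in separate pots if possible, 12 per treatment plus spares. Plants sharing a tray aren't independent replicates.
- Rehearse two weeks ahead. For the class, stop watering batches 10, 7 and 5 days before, and pick one that is wilted but green.
- Allow 30 minutes for briefing while the instrument warms up, 100 for scanning at eight minutes per pair, and the rest for analysis. Give waiting pairs example spectra to work on.
- Run the clip yourself, with a fresh white reference per pair and three readings per plant. Lay narrow leaves edge to edge on the black backing to fill the window.
- Have students mark the upper face before cutting, and always scan that side. The faces look alike, but the underside can read wetter on 1600 nm indices, so mixing them blurs the comparison. Young plants may differ from flag leaves in this, so try both faces at rehearsal.
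- Use 1600 over 820 nm, which rises with drying. If your range is limited, 900 over 970 nm falls with drying, but may be too weak in single leaves. Enter one mean per pot in a shared sheet for the t-test.
- Weigh leaves immediately after cutting, to the milligram, then dry at 70 °C for 48 hours and circulate the weights.

Keep your rehearsal data as a backup. Leaves cut a few hours earlier and left on the bench also give a dependable contrast.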